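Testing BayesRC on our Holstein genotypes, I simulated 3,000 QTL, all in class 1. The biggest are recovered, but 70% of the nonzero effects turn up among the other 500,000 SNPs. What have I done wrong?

Probably nothing. BayesRC can put most of its nonzero effects outside a class that holds every QTL. Its smallest nonzero component has a variance of only 0.0001 of the genetic variance, which the data can barely distinguish from zero, so background SNPs continually drift in and out of it. Just 1% of 500,000 is 5,000 SNPs, already more than your true QTL count. Long LD in Holsteins adds to this, because neighbouring SNPs can stand in for small QTL. This leakage ranges from slight to severe and is hard to predict. Tabulate counts by class and component: I'd expect nearly all your outside effects to be in the smallest.

Then look at the proportion of SNPs that are nonzero within each class, and at the genetic variance each class explains. Calculate the latter from each class's genomic values at each saved iteration, since summing squared posterior mean effects ignores both LD and uncertainty. If class 1 has a much higher inclusion rate and a disproportionate share of the variance, the method is working, though leakage makes both understate the true enrichment. Make sure you're counting within iterations too, as almost any SNP can have a nonzero posterior mean.

If the classes look alike per SNP, check that the QTL survived your MAF filtering and LD pruning, and that the class file still matches the genotype order. Then compare three to five chains of around 40,000 to 50,000 iterations, discarding the first 20,000. A background count that is still falling means you need a longer burn-in, but converged chains can still leak. If those checks pass, power is the likely limit, because 3,000 QTL leave very little variance each, particularly when class 1 also contains many neutral SNPs.

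The quickest informative control is to rerun the same phenotypes with the class labels shuffled. The enrichment should vanish, and accuracy against true breeding values in held-out animals will show what the correct labels gained you. For a positive control, simulate 100 to 300 QTL at a heritability of about 0.6, where the variance should concentrate clearly in class 1. Score recovery by summing inclusion probabilities in windows of a few hundred kilobases, so that close tags get credit.

With real traits, small outside effects may be leakage, missed QTL or both. Replicate your simulation with matching heritability, sample size and class sizes, move increasing fractions of QTL outside class 1, and report every scenario that reproduces your real counts.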